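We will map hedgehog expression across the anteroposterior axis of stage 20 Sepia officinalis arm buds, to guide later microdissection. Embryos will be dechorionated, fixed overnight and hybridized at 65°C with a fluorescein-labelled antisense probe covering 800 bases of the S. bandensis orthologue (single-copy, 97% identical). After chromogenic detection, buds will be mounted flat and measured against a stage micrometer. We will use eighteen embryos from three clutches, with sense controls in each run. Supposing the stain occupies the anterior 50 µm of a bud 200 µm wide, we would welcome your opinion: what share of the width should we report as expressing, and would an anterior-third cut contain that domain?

Report 25% of the bud width as expressing, and yes, an anterior-third cut would contain the domain. The stain covers 50 of 200 µm, while the cut falls about 67 µm from the anterior edge, leaving a margin of roughly 17 µm.

Using a probe from another species should not shift that boundary. At 97% identity there are only about 24 mismatches in 800 bases, which a probe this long will tolerate at 65°C, and a single-copy gene offers no close paralogue to add a second domain. Sense controls cover background, and eighteen embryos from three clutches are enough to give the mean share with its spread.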